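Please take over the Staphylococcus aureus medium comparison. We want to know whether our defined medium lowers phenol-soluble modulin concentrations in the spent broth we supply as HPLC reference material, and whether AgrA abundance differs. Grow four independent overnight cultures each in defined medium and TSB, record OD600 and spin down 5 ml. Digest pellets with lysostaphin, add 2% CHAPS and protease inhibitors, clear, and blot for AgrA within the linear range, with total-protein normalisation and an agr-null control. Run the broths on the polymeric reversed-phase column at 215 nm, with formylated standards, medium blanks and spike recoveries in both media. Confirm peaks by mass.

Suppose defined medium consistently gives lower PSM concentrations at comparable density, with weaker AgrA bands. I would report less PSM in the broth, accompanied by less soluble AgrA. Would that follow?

The claim concerns what is in the broth and what is in the cleared lysate, so let's test each half on those terms. Phenol-soluble modulins are sticky, amphipathic peptides that can remain on cells or aggregate, and the medium could change how much ends up in the pellet. That would undermine a claim about total production. However, we supply the spent broth, so peptide left in the pellet really is missing from our product.

Could the chromatography create the difference? TSB contains many peptides that absorb at 215 nm, but medium blanks and mass confirmation address mistaken peaks. Losses to tubes or the column could be greater in a lean defined medium, but spike recoveries in both media would expose that. Formylated standards match the main secreted forms, and mass distinguishes them from deformylated or oxidised versions. Comparable density also makes simple lack of growth an unlikely explanation.

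On the blot, protein A could bind our antibodies, but it normally runs well above AgrA, and the agr-null control helps identify unrelated bands. Lysostaphin runs near AgrA, but any cross-reaction would appear in that control too. CHAPS is mild and may leave aggregated or DNA-bound AgrA in the discarded material, which is why the word soluble matters. Differences in overall lysis are largely handled by total-protein normalisation, and working within the linear range makes band intensities comparable. Finally, overnight broth accumulates peptide over hours, whereas the blot captures one moment and says nothing about phosphorylation. That would weaken a claim that reduced AgrA activity caused the decrease, but we are only saying that the two observations occur together.

I am fairly confident that the reading follows, with little risk that an artefact explains either result if the stated controls behave. We should go ahead as planned and report that, in these overnight cultures at comparable density, defined medium gives less PSM in the broth, accompanied by less soluble AgrA.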